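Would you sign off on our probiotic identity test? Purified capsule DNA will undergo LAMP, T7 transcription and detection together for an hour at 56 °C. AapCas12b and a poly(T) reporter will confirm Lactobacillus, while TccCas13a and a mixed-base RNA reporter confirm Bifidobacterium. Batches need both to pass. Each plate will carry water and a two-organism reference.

None of those controls turns on one enzyme while its companion stays off. That matters whenever reactions share a vessel, because an enzyme that also consumes its companion's substrate looks perfectly well behaved with both on or both off.

Activated AapCas12b can cleave mixed-base RNA, so Lactobacillus could deliver both signals and pass a batch with no Bifidobacterium in it. Reports on this pairing are inconsistent, and nobody knows why.

Before I sign, run abundant Lactobacillus target by itself in the full mixture. If the RNA channel matches water, proceed. If it climbs, keep TccCas13a for internal-control duty only, and detect Bifidobacterium using HheCas13a with 1 µM poly(U), an RNA that AapCas12b leaves alone. Screen primers and guides to establish that HheCas13a gives enough one-pot signal, then retest with neither target, each alone, and both.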